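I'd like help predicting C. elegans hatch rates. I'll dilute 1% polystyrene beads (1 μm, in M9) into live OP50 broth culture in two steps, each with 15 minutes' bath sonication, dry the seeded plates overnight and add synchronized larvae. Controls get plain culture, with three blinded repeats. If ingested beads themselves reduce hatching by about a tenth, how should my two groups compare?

Let's start with what bath sonication is meant for. It disperses inert particles, and we normally assume that nothing else in the liquid minds being shaken or warmed. Polystyrene beads fit that assumption, but our liquid also contains living food. The bead group's OP50 gets up to thirty minutes of sonication while the control's gets none, so we could be changing the diet as well as adding plastic.

How large would that change have to be? An embryo is provisioned by its mother and sealed in an eggshell, and mothers on a somewhat poorer diet generally lay fewer eggs while keeping them viable. Even worms fed killed OP50 produce eggs that mostly hatch. To rival a ten percent loss of hatching, we would need to make the food seriously deficient or toxic.

Now we compare that with what a bath does. It delivers far less concentrated energy than the probe used to break open E. coli, so most cells should survive as long as the water doesn't get hot. The survivors then have a night on the plate to recover and grow, and any released contents are ordinary nutrients. The small amount of M9 coming in with the beads is harmless too. We should end up with similar lawns, and although sonicating the control culture with matching M9 is an easy refinement, I wouldn't expect it to move the result.

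So we should see the bead group hatching at about 0.9 times the control rate. If roughly 98 of every 100 control eggs hatch, we would expect about 88 of every 100 eggs from bead-fed mothers to do so, and that gap would reasonably reflect the beads.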